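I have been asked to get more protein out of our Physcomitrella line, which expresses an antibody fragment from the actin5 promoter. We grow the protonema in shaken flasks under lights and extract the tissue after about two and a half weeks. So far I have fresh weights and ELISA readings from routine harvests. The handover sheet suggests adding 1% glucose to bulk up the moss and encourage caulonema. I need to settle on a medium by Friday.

First, I will leave the glucose out. With this promoter in lit cultures, 1% glucose or sucrose can cost most of the product over two to three weeks, which is just when we harvest. I cannot count on glucose repaying that with extra tissue, either.

The caulonema argument is tempting because auxin induces those filaments and raises production. But sugar induces them while lowering production, so the microscope cannot choose my medium. I should test auxin itself.

My base will be Knop medium with microelements and 1 g/L MES at pH 5.5, inoculated at about 100 mg dry weight per litre and kept in the light. I will compare untreated flasks with flasks given 10 µM 1-naphthaleneacetic acid, which may raise product per gram severalfold. A higher dose is unlikely to help. Timing can matter, so I will try additions on days 3, 5 and 7.

Each condition needs at least three cultures. I will follow biomass, nitrate and tissue product every few days through day 18. If we still want a glucose arm, it must have a sugar-free control throughout, because a sugared culture can look normal at one week and be nearly empty at harvest.

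I will rank conditions by total yield, which is product per gram of fresh weight multiplied by harvested fresh weight. Auxin can reduce biomass, so concentration alone could flatter it. Then I will move our harvest to the measured peak. Untreated flasks may keep improving into the third week. Browning medium and exhausted nitrate are warnings, though I should not expect a nitrate feed to stop a decline.

The mechanism of the sugar effect is unknown, and the evidence covers one line, protein and promoter at 1% sugar. A lower dose, another promoter or collection from the medium would need its own time course.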